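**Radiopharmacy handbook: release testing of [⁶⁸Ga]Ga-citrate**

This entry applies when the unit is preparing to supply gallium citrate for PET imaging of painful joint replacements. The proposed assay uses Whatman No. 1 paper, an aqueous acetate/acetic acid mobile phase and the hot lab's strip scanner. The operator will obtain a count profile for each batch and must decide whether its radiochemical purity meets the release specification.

1. **Run generator eluate and product on separate strips before testing any batch.** Free gallium can split on this system, leaving one peak near the origin and sending another into the product region. A product strip alone cannot reveal the resulting overestimate.

2. **Use the unit's normal paper, buffer and spotting technique for both.** Outcomes are not the same in every laboratory, so the controls must represent ours. The fast peak might be an acetate complex or an effect of spotting or paper grade, and the comparison works in each case.

3. **Compare the scans.** If the eluate contributes nothing to the product region, continue with paper and go to step 6. Any activity there means that some impurity would be scored as citrate.

4. **Where there is overlap, replace the paper with iTLC-SG.** Develop it in a solution of 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water, which separates the species cleanly. Do not substitute paper in methanol/10% ammonium acetate (1:1), because its peaks are too close to quantify.

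5. **Repeat both controls after the change.** They fix the counting regions. Free gallium lies near Rf 0.1 and product near 0.9, placing the dividing line around 0.5.

6. **Assay the batch on the accepted system.** Divide the scan between the control peaks and calculate 100 × product counts / total strip counts. Include the whole strip so that all impurity counts enter the total.

7. **To look for colloid, develop an additional iTLC-SG strip in acid-citrate-dextrose solution A.** Both free gallium and product move to the front, so counts left at the origin point to colloid. This strip has not been shown to detect all of it.

8. **Make the release decision.** Reject any batch below specification, including one that failed on paper, since concealed gallium only raises the reading. Sign off radiochemical purity when the batch meets the limit on a system whose controls do not overlap.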